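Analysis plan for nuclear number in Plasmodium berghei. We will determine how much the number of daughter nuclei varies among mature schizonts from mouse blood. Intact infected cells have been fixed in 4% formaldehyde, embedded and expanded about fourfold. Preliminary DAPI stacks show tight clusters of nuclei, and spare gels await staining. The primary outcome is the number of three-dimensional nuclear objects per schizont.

Clustered images arise when DNA signals from adjacent nuclei blur together, so thresholding DAPI alone undercounts. We will counterstain with 10 µg/mL DyLight 488 NHS ester, including 3% bovine serum albumin in the PBS dye solution itself. Albumin brings out membranes, including nuclear envelopes, whereas plain PBS favours protein-dense organelles. We will subtract this channel from DAPI before automatic thresholding. Because support is limited to P. falciparum, we will first compare both diluents within one gel, requiring visible nuclear rims and intact interiors after subtraction.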